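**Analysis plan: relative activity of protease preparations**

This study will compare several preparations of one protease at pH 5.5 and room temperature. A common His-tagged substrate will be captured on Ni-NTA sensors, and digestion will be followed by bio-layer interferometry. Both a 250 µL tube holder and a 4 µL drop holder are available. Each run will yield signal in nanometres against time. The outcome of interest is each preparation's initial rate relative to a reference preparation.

Most analysts would first fit slopes from runs performed entirely in tubes. Those slopes include acid-driven loss of intact substrate, on the order of a few percent per minute, which flatters weak preparations most. We will instead analyse digestions recorded in drops, where net leaching essentially ceases.

**Acquisition.** Sensors will be loaded to the same saturating level and rinsed in a tube for 60 seconds, during which some decline is acceptable. A 30-second rinse in a fresh 4 µL drop will follow, so that the vessel-change shift precedes the measurement. That drop will be exchanged for 4 µL of enzyme in identical buffer.

**Calculation.** The rate, in nm/s, will be the negative slope over the linear portion, about 2 to 10 seconds, less the drop blank. Tube drift will not be subtracted. Ratios will use enzyme concentrations within the proportional range.

**Acceptance.** We expect level baselines. Because drop stability has been examined under few conditions, buffer and inactivated enzyme must read nearly flat for the whole measurement period. If they keep falling, we will change the capture chemistry.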